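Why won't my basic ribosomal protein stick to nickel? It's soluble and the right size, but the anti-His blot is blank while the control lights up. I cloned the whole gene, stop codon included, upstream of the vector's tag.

Your protein has no His tag. The stop codon you included ends translation before the ribosome reaches the vector's C-terminal tag, which explains the normal size, blank blot and lack of binding. No buffer change will fix that.

You have three good options:

- Delete the stop codon by site-directed mutagenesis, or reclone with a reverse primer that omits it. This is what I'd do, and it takes about a week. Check that the gene reads in frame through the tag to the vector's own stop.
- Move the gene into an N-terminal tag vector, keeping its stop codon. This is better if the C-terminus is functionally important or buried in the ribosome.
- Purify what you already have by cation exchange, which suits basic ribosomal proteins. Load onto SP resin at pH 7 to 7.5 in about 100 to 150 mM NaCl, elute with a gradient to 1 M, and polish by gel filtration.

Sequence across the new junction and repeat the blot on a small induced culture before scaling up. For the nickel step, start with 20 mM imidazole at pH 8 and elute with 250 mM.

Ribosomal proteins cling to RNA, so treat the lysate with nuclease and include a 1 M NaCl wash on the nickel column. An A260/A280 near 0.6 indicates that little nucleic acid remains.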